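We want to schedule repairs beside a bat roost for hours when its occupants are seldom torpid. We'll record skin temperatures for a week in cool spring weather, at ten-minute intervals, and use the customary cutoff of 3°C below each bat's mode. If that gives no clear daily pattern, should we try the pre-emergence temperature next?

Both choices assume that an internal baseline stays put. When it moves, the error passes into everything measured against it. Calcium imagers see this when the two dye signals they divide fade unequally, making a steady cell seem to change.

Your baseline can move with torpor itself. Bats that stay cold for days have a cold mode, so torpid hours look normal, and you might book work for precisely those hours.

The pre-emergence reading can fail the same way, since some bats leave without registering warm skin. Try each bat's 80th percentile for the entire week, minus 3°C, which uses warm spells whenever they occur. Before choosing working hours, mark the percentile on each trace and confirm that it is truly warm. If less than about a fifth of the record is warm, expect that bat's torpor still to be undercounted.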